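When can a dose be borrowed? A vector dose that is modest for gene delivery causes dozens of brain vessel lesions when it carries mutant KRAS into newborn mice. Sparse lesions need only rare events, and young vessels are possibly more susceptible.

An oxidant dose that merely delays Bacillus in broth can prevent every colony on agar, probably because diffusion keeps resupplying it around isolated cells. Both doses encode circumstances that no longer apply.

**Exercise**

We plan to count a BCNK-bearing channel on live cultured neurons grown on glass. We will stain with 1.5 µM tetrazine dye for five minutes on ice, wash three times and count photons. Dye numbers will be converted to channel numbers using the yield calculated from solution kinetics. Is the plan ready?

**Solution**

Solution corresponds to the broth, and the neuronal surface to the agar, although the borrowed quantity is now a yield. On HEK293T cells, labeling can slow sharply after a minute or two and reach only about 20%. Results vary between labs, and for neurons this is only a suspicion. If it holds, channels will be undercounted.

Add a calibration first. Adjusting the dose may not suffice as it does in those examples, since on HEK293T cells extra dye brings diminishing returns and can cause injury. Fuse eGFP to the channel's cytoplasmic end, calibrate both fluorophores' brightness, and count both in 15–40 membranes. Divide the eGFP count by 0.8, then use dye count over corrected eGFP count as the yield.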